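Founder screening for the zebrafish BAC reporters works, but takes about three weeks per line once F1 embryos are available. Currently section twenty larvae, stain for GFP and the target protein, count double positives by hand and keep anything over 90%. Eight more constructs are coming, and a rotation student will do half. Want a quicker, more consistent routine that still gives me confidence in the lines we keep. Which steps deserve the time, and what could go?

I'd screen live first and section only the best two or three lines per construct. The comparison with endogenous expression deserves the time, while sectioning twenty larvae from every founder can go, because siblings carrying the same insertion add much less information than an independent line does.

Start by imaging about ten GFP-positive F1 larvae per founder at a fixed age, with saved settings. Drop lines that are dim, patchy or clearly ectopic, and favour patterns shared by independent founders. Don't reject a founder for low transmission, since its germline is mosaic. Start raising siblings from promising clutches immediately, so that validation doesn't delay the next generation.

For the shortlist, stain five or six larvae per line, scoring roughly 50 to 100 cells each at set anatomical levels. Embedding them side by side in one block saves much of the cutting. Whole mounts are quicker still for young larvae or superficial tissues, provided the antibody penetrates, and HCR is the better choice when the antibody is poor. Every batch should include non-transgenic siblings and, where available, an established line, imaged sequentially.

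Once per construct, sequence the junction from the 5′ UTR into GFP. Any native residues left fused to GFP may bind your antibody, letting even an unfaithful line pass. If they overlap the immunogen, or a normally nuclear stain traces GFP through the cytoplasm, use HCR against RNA absent from the transgene transcript, or compare GFP in carriers and native protein in non-transgenic siblings against an independent cell-type marker.

Replace hand counting with Cellpose or a Fiji macro, setting thresholds from the controls and checking it once against lines already counted by hand. Record both the fraction of green cells with the protein and the fraction of protein-positive cells that are green, since a line can pass the first while missing half the population. I'd keep lines clearly above 90%, drop those below about 80%, and count more larvae only in between. Persistent GFP can lower the score in a faithful line, so check an earlier stage if every founder falls short.

The student needs a one-page protocol with example images and a shared set to score blind before starting. This should bring screening down to about a week or ten days per batch. Finally, recheck the keepers in F2 for stable expression and about 50% transmission on outcrossing, which catches silencing and multiple insertions.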